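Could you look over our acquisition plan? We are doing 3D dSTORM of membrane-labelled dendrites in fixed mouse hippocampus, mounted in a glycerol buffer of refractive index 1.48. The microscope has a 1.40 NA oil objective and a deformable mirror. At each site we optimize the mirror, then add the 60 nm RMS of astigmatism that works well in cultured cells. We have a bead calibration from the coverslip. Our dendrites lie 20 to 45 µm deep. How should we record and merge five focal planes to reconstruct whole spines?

Change the fixed 60 nm setting before you record. The astigmatism needs to increase with depth. Your buffer is close to the oil's index, but the remaining mismatch accumulates over tens of micrometres. The mirror removes low-order spherical aberration and leaves higher orders that make spots rounder. Your bead calibration would then place molecules too near each focal plane, flattening the spines into slabs.

Recalibrating at depth cannot restore precision. Axial error is roughly the uncertainty in the width difference, wx − wy, divided by its slope against z, and that slope has fallen.

1. Use your beads to establish the reference curve of wx − wy against z.
2. Simulate the point spread function, preferably vectorially, at depths d covering 20 to 45 µm. Use the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where ns is the sample index, ni the oil index and ρ the normalized pupil radius. Keep NAρ below ns.
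3. Refocus and subtract only the modes your mirror corrects. Retaining the higher orders is essential, because they cause the loss.
4. Add a range of astigmatism amplitudes, fit the simulated spots with your usual software, and tabulate the amplitude that best reproduces the reference at each depth.
5. At each dendrite, measure depth, pre-correct spherical aberration and optimize on blinking molecules, for example with REALM.
6. Apply the tabulated amplitude and record overlapping planes.
7. Assign z from the matched curve, correct drift and focal shift, and merge.

Before the long run, confirm that spots stretch in perpendicular directions above and below focus, and that stage steps, scaled for focal shift, give matching z shifts. Afterwards, look for hollow shafts and agreement between planes, although these do not establish absolute diameters. Stay within about 50 µm, since background in stained tissue hampers both correction and detection beyond that.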